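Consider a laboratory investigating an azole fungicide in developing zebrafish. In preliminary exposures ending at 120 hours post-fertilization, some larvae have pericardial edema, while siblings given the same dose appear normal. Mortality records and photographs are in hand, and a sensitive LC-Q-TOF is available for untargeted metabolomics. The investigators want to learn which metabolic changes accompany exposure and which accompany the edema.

Make each biological replicate a single larva whose appearance has been recorded. At this age, one animal can supply as many quality-filtered features as ten. The customary pool may therefore add no coverage, while mixing edematous larvae with siblings whose profiles can resemble controls.

Laboratories differ on whether coverage holds up, so begin with tubes of one, two and ten larvae. Compare filtered counts, required metabolites and precision, since equal counts guarantee neither of the others. Pool only if singles clearly fall short, as they may with younger embryos, less sensitive instruments or scarce targets.

Select about three concentrations giving 1–20% lethality, remembering that hatching can fail widely even when few die. Expose about 16 embryos at each, one per well, with vehicle controls from the same clutch. Score and freeze survivors separately, then choose 8–12 per condition, spanning normal and abnormal forms.

Each larva is freeze-dried, bead-milled in 500 µL of 80% isopropanol and centrifuged. Starting injections are 20 µL for reversed-phase and 4 µL for HILIC, in both polarities. Spare controls are combined and diluted to one larva equivalent as a technical reference. A batch includes about five aliquots of it, blanks and a 50–200% dilution series.

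A feature is retained when its reference median reaches 2.5 times the blank median, its dilution slope is positive with R² above 0.64, its reference relative standard deviation is under 60%, and it appears in at least 80% of dilution and biological samples. More than nine-tenths may be discarded. Divide the remaining intensities by the batch reference median and then by the median of same-clutch controls.

Mark phenotypes on a principal component plot. Severe defects may occupy the first components, leaving treatment patterns to later ones. Count changed features at each concentration: fewer increases and ever more decreases, together with severe delay, suggest general toxicity and favor interpreting a lower dose. These associations do not establish causation.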